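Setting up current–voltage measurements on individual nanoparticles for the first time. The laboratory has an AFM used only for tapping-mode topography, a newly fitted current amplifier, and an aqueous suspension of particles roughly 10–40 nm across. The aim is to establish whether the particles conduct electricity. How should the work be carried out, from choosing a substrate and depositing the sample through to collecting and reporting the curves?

Use conductive AFM, with the particles on a flat conductor and a metal-coated tip as the second contact. Tip-to-substrate leakage can mimic conduction at heights up to roughly 20 nm, far beyond tunnelling range. The limit varies between labs and can be far lower, so measure yours with silica and gold reference particles spanning your sample's heights.

Template-stripped gold is the best substrate, although freshly cleaved graphite is a cheap alternative. Connect it to the sample holder with silver paint and check continuity.

Deposit 10–20 µL of suspension for ten minutes, rinse with ultrapure water and dry with nitrogen, then under vacuum overnight. Adjust the dilution to give a few particles per square micron. If none stick, a cysteamine monolayer helps hold negatively charged particles on gold.

Test the amplifier with a 100 MΩ resistor, which should pass 1 nA at 0.1 V. Fit a platinum-coated probe of about 2–3 N/m and locate particles in tapping mode, since contact scanning sweeps them away. Once drift settles, land on one at 2–10 nN and sweep ±0.5 V over about a second in dry nitrogen, with a series resistor protecting the tip. Start at low gain, then increase it. Check bare substrate before and after each particle, and reimage to confirm it stayed put.

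Measure 20–30 particles across two or more tips, and the references identically. Plot low-bias slope against tip height above the substrate in contact, not particle diameter. Current supports conduction only at heights where silica falls to the noise while gold stays high. Report lower points as indistinguishable from leakage, however repeatable, and favour larger particles. Absent current may reflect an insulating coating or poor contact. Report the plot, representative curves, force, humidity, noise floor and exclusions.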